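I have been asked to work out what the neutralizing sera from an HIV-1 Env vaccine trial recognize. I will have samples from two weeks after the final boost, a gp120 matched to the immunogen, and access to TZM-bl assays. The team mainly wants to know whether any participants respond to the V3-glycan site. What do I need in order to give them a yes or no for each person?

In infection, some broad plasmas need the N332 glycans yet lose little activity on monomeric gp120. Labs disagree on how common that is, and my sera come from vaccinees, so I must check it here before trusting any negative from beads. I'll compare wild-type viruses with single and double supersite knockouts, using an ID50 fall of over 2-fold in at least four backgrounds as my working criterion. Sera too narrow for that get a strain-limited answer. Every neutralizing serum goes onto the knockout plates, however it adsorbs.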